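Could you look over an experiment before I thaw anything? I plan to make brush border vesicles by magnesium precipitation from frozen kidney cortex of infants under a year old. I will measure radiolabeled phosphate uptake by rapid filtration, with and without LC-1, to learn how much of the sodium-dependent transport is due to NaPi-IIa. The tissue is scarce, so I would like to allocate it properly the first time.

What catches my eye is that your tissue is human and LC-1 is your only inhibitor. Although published as a NaPi-IIa inhibitor, it also blocks NaPi-IIb and NaPi-IIc. In vesicles from frozen infant kidneys, it inhibits some 20–40 percentage points more sodium-dependent uptake than BAY-767, which is selective for NaPi-IIa. You would probably credit NaPi-IIa with too much.

First, reserve enough of every preparation for three parallel treatments: 100 µM BAY-767, 100 µM LC-1 and vehicle. This is the most valuable use of your tissue. Keep DMSO at 1% in all three, and don't raise the doses, because both compounds are at their solubility limit.

Next, measure 10-second uptake at 25°C and pH 7.4, in 125 mM NaCl and in 125 mM KCl. Subtract KCl from NaCl within each treatment. Using those net values, calculate 100 × (vehicle − inhibitor) / vehicle. Should neither compound inhibit, check your stocks and assay before thawing more.

Take the LC-1 percentage as estimated total SLC34 activity, and the BAY-767 percentage as the least that NaPi-IIa contributes, so long as it remains selective at this dose. I recommend this reading, though it has yet to be compared with an independent measure of human NaPi-IIa activity. Keep both numbers even if they match, since a match proves neither complete nor selective block.

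Call any excess "additional LC-1-sensitive uptake". It likely reflects NaPi-IIb/c, as human brush border contains NaPi-IIc, but NaPi-IIa that escapes BAY-767 is an untested alternative for some or much of it.

Finally, if you need to attribute that excess, repeat the assay on vesicles from cells with human NaPi-IIa as their sole SLC34 transporter, subtracting background from non-expressing cells. If both compounds block equally and almost fully, write "presumed NaPi-IIb/c". With any other outcome, report the excess as unassigned.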